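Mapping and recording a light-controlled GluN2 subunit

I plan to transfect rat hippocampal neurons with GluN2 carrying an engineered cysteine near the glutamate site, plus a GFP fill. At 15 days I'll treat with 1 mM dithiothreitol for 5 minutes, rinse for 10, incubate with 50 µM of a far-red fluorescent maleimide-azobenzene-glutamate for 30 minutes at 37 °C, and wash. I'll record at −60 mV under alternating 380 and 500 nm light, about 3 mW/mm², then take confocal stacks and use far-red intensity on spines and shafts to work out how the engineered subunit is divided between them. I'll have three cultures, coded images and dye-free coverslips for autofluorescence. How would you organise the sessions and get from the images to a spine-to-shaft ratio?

I need to ask what the maleimide will attach to. Dithiothreitol exposes thiols on many surface proteins, and 50 µM reagent, at roughly 1,000 per molar per second, reacts with accessible ones within a minute or so. Thirty minutes takes that labelling to completion. The reagent will not run out either, since a millilitre holds about 3 × 10¹⁶ molecules. Any initial preference from glutamate binding is therefore lost.

A spine might carry tens of engineered subunits, against roughly thousands to tens of thousands of surface proteins. If only a tenth offer a thiol, background exceeds the target by around ten to a hundredfold, and shafts, with sparser receptors, fare worse. Dye-free coverslips measure none of this.

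Could native labelling spoil the recordings too? That is much less likely, because photoswitching requires the glutamate to be tethered at the right distance from a binding site. Fluorescence has no such requirement, so clean photocurrents would not validate the images.

I therefore cannot get the subunit's spine-to-shaft ratio from this far-red signal, which will mostly map labelled membrane. I would first image identically treated neurons expressing GluN2 without the cysteine, expecting similar brightness but little photocurrent. I would keep the recordings, and map an extracellularly epitope-tagged version on sister coverslips by surface antibody staining the same day. Using GFP to draw spine and adjacent shaft masks, I would subtract the untagged-control background, divide each intensity by a membrane marker's signal, and average the spine-to-shaft ratios by neuron and then by culture.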